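When does one position hold several things?

On a pulsed-field gel, a large circular plasmid stays in the well until a nuclease opens it. It can then land on a linear plasmid of similar size, and two are counted as one.

Some enzymes lengthen chains with alternating neutral and charged units. On an anion-exchange column, these additions can cancel, so short products emerge with the starting material and the enzyme looks inactive.

In both cases, migration alone cannot establish identity.

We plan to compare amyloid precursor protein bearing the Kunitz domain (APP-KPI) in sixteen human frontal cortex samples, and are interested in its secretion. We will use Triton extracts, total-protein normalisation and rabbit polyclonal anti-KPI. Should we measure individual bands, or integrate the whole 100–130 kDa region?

The parts correspond as follows.

| Measurement | Expected | Also counted |
|---|---|---|
| Plasmid band | Linear plasmid | Opened circle |
| Column peak | Starting material | Short products |
| KPI region | Secreted APP | Full-length APP, unidentified 100 kDa band |

Integrating everything would overstate secreted APP and could hide or create differences between donors.

Measure individual bands, assigning them first. On a 7.5% gel, co-probe with mouse cleavage-specific anti-sAPPα, and keep only the KPI band overlapping its upper band. Neither sAPPα nor sAPPβ antibodies recognise the 100 kDa band. Cleavage removes only 5–10 kDa, so even the upper band may include uncleaved protein. Report it as pooled APP-KPI, and judge secretion with the cleavage-specific antibodies.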